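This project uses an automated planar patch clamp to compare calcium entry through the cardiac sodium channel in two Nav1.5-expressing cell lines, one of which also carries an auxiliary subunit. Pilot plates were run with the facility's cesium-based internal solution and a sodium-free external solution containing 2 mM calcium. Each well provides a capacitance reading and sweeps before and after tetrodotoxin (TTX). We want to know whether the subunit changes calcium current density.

**Eligible recordings.** The primary analysis will use new plates with impermeant N-methyl-D-glucamine (NMDG⁺) replacing internal Cs⁺. Cesium can leave through Na⁺ channels, and because TTX also blocks this efflux, it survives subtraction and offsets Ca²⁺ entry. The pilot plates therefore cannot distinguish less influx from more efflux, or establish that influx is absent.

**Solutions.** Both lines will receive 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA internally, adjusted to pH 7.3 with HCl. Neither side of the membrane will receive Cs⁺, K⁺ or Na⁺.

**Outcome.** From −100 mV, we will apply steps between −90 and −25 mV, spaced by 5 mV, before and during 30 µM TTX. We will calculate density as (control current − current in TTX)/capacitance and compare full curves.

**Quality control.** Wells will be reviewed individually. Outward difference current or negative reversal will prompt checks of internal exchange and stability.

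**Uncertainty.** Masking is plausible but unconfirmed in cell lines. We will test for it by running separate Cs⁺ wells alongside and asking whether NMDG⁺ makes the difference current more inward.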